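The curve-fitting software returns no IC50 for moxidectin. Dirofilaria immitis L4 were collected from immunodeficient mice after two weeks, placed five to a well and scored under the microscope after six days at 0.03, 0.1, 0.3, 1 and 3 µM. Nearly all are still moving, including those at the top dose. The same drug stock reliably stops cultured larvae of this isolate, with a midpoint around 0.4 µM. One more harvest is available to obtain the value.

The doses probably ended before the response began. Expect larvae from mice to need tens of micromolar moxidectin. Those kept in culture survive but develop poorly, which may explain their much greater sensitivity. A flat result here does not demonstrate resistance.

1. Raise the ceiling to 300 to 1,000 times the cultured midpoint. This is the essential correction. Try 0.4, 4, 12, 30, 60 and 120 µM, adding 240 µM only if it remains dissolved.
2. Test solubility in complete medium before committing larvae. State nominal concentrations, and include a vehicle control with as much solvent as the strongest dose.
3. Assay cultured larvae at the same time, looking for shorter bodies and incomplete moults. The expected gap comes from sparse data, so verify it locally.
4. Refit the day-six percentage immotile with bottom + (top − bottom) × C/(IC50 + C), where C is the drug concentration. Accept a value only if responses bracket 50%, and label it approximate if there is no upper plateau. If paralysis stays below half, report the IC50 as greater than the top usable concentration.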